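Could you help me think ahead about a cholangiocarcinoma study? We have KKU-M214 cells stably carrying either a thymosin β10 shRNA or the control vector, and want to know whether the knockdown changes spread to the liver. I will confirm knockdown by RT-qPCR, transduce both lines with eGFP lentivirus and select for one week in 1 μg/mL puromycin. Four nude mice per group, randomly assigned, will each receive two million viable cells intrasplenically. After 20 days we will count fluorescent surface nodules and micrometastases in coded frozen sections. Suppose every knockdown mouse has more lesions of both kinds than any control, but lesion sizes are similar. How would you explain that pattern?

Lesion number mainly reflects how many cells lodge and survive, whereas size reflects later growth. Splenic injection delivers cells to the liver within minutes, bypassing escape from a primary tumour. With a doubling time of roughly two days, 20 days allows ten doublings, so even 20% faster growth would give about fourfold larger volumes.

Your count also depends on the fraction of cells that fluoresce. If the shRNA vectors already confer puromycin resistance, the second selection will remove nothing. Labelling of 80% versus 40% would then mimic doubled seeding without changing size. Sister lines transduced in parallel should differ much less, roughly 1.2-fold, but check by flow cytometry and sort if they are unequal.

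eGFP might also alter motility, but both lines carry it and it has no evident link to actin sequestration by thymosin β10. A knockdown-specific interaction large enough to separate the groups is unlikely.

Given comparable labelling, I would conclude that knockdown improves liver colonisation, through arrest, extravasation or early survival, with little effect on subsequent growth. Increased motility is plausible but not demonstrated. Counting tumour foci on adjacent H&E sections would confirm the difference independently of fluorescence.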